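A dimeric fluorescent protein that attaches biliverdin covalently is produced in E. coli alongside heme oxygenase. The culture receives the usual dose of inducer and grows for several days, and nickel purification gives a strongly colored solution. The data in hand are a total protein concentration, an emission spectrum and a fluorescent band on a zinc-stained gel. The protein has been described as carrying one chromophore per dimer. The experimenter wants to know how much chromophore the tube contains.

Begin with how the sample forms. The cells make P chains and supply B molecules of biliverdin that become attached. With one site per chain, occupancy is f = B/P. Nothing in this ratio fixes it at one half, as one chromophore per dimer would require.

Strong induction probably raises P faster than the cells can raise B, so f falls. For smURFP, expect roughly a fifth of chains to be loaded after strong induction, and most to be loaded with tenfold less inducer. Empty chains are dark, so fluorescence and zinc staining miss them.

We therefore need a signal from both forms. Covalently bound biliverdin survives unfolding and adds about 583 Da, which leads to this procedure.

1. Run denaturing intact-protein LC-MS. Sum the spectra over the elution of both the empty (apo) and loaded (holo) chains, then deconvolute.
2. If the forms ionize similarly, each intensity is the same constant times its abundance. The constant cancels, leaving f = holo/(apo + holo).
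3. Multiply the chain concentration by f to get bound chromophore. A dimer averages 2f chromophores, so f above 0.5 means some dimers hold two.
4. To raise f, first slow protein production. Compare the usual inducer dose with one tenth of it, such as 0.02% and 0.002% arabinose, and judge occupancy alongside yield.
5. To approach saturation, shake 40 µM weakly induced protein with 400 µM biliverdin in PBS with 10% fetal bovine serum for 24 hours at 37 °C. Repurify on nickel resin and remeasure. The apo peak should shrink, and chromophore absorbance per unit protein should rise.

The evidence is limited to smURFP, and the supply explanation is an inference, so titrate each new system. Saturation from poorly loaded material is unproven, and extra biliverdin may not help a variant that cannot attach it. This derivation also fails for noncovalent chromophores, which leave on denaturation.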